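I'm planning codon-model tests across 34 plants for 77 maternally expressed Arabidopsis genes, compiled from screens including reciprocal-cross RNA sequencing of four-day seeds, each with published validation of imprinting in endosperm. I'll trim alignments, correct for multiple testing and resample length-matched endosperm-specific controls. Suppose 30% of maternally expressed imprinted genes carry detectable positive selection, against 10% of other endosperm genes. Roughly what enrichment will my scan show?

You should see roughly threefold enrichment, with about 23 of your 77 genes showing positive selection against about 8 in a typical control set of the same size. Sampling variation could readily put the ratio anywhere from about two to four, and a difference this large should usually be significant.

The four-day seed data did make me think of seed coat RNA, which is maternal and can make an ordinary gene look maternally imprinted. Such genes would pull your rate toward background. However, your list is restricted to genes with imprinting validated in endosperm, so it does not rest on the sequencing calls alone. Even if one in five were wrong and behaved like controls, you would see 26% against 10%, still a 2.6-fold enrichment. Half the list would have to be wrong to bring it down to twofold.

Trimming limits false signals from misalignment, length matching keeps power comparable, and endosperm-specific controls account for the tissue. With the same corrected threshold applied to both sets, expect about 30% against 10%.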